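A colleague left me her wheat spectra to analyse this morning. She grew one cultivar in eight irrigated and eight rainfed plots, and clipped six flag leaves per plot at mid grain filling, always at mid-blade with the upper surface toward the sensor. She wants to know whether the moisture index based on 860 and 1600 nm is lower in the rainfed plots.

Could leaf orientation distort this comparison? It can when readings mix faces, because a wheat leaf's underside tends to score wetter on this index at the same water content. But she measured the upper surface every time, so the treatments are already compared like with like, and the ordinary analysis stands.

I'll calculate (R860 − R1600)/(R860 + R1600) from each leaf's reflectances, average the six leaves in each plot, and compare the two sets of eight plot means. She'll get the difference with its confidence interval.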